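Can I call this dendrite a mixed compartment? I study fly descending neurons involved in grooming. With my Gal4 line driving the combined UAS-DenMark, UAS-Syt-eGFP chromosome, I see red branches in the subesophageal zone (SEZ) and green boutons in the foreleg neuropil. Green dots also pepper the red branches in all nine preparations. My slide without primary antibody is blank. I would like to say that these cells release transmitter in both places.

**Best answer:** Hold the SEZ claim for now. That reporter can give aberrant green there regardless of driver, and it would recur in all nine flies. Omitting the primary antibody does not test for unwanted GFP expression. The artifact is thinly documented, so check it yourself: cross your stock to flies lacking Gal4, then stain and image the offspring together with your samples, using the same settings. Keep only dots that clearly exceed this background and track your neurons in single optical sections. Real terminals may remain. For now, say that labeling suggests SEZ input and nerve cord output, and explain why the dots remain uninterpreted.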